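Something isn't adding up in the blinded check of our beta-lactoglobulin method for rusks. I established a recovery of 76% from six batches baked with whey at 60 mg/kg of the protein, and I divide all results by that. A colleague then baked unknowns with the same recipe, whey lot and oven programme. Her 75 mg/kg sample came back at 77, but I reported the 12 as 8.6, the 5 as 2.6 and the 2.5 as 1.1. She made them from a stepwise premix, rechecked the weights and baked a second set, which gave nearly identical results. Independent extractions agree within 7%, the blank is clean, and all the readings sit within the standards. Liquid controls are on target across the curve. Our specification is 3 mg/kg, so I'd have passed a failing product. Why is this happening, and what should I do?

Your recovery depends on concentration, so the factor established at 60 mg/kg doesn't hold near the specification. Undoing the correction gives recoveries of 78, 54, 40 and 33% at 75, 12, 5 and 2.5 mg/kg. That pattern suggests a saturable loss, which liquid controls wouldn't reveal.

1. Most likely, protein binds to the matrix during baking, for example through disulfide exchange with gluten. Try a heated extraction with detergent and reducing agent that your assay tolerates.
2. Protein may adsorb to solids, filters or tubes during extraction. Try more buffer per gram, a milk-free blocking protein, low-binding tubes and centrifuging instead of filtering.
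3. The extract may suppress low signals. Dilute further if sensitivity allows, or prepare standards in blank extract.

To distinguish them, spike blank rusk before extraction, and blank extract afterwards, at 2.5, 5 and 60 mg/kg equivalents. Poor low-level recovery in both indicates suppression, loss only in the first indicates adsorption, and good recovery in both implicates baking.

Whatever the cause, you can calibrate against baked rusks at about 0, 1, 2, 3, 5 and 12 mg/kg, verify with fresh blinded batches, and include a 3 mg/kg baked control in every run.

Meanwhile, stop using the factor, hold anything with detectable protein, and review earlier passes. A product at specification would currently report only about 1.4 mg/kg.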